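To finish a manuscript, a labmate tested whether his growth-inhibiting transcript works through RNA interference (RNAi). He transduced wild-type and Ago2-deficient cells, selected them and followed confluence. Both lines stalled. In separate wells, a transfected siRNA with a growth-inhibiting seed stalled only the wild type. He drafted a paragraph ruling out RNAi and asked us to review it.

Curves like these can appear whether or not the transcript uses RNAi. Seeds repress targets without slicing, which leaves other Argonautes able to do the job. Cells lacking Ago2 can ignore a transfected siRNA and still respond to expressed shRNAs, perhaps because sustained expression favors loading of those other proteins. That explanation is unproven, and results across labs are mixed, so establish what happens in your own line.

1. Most importantly, express at least two established seed-acting shRNAs and a scrambled control with vectors, selection and timing comparable to the transcript's. Check expression, and compare each construct with its negative control within each genotype.

2. Interpret those controls before the transcript. If they stop working in the knockout while the transcript continues, you have evidence against RNAi. If they keep working, or you skip them, report only that Ago2 is dispensable here and RNAi remains possible. Persistence does not demonstrate RNAi either.

3. If the hairpins remain active, remove Ago1 and Ago3 too, repeat the controls and measure Ago4. Its level can rise, so even a triple knockout may retain RNAi.

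4. Repeat in another cell line, because dependence on Ago2 varies with background.

5. Capture all four Argonautes with the TNRC6-derived T6B peptide and sequence the bound small RNAs, including an empty-vector sample. Divide transcript-derived reads of 18–25 nucleotides by total reads. Extract their seeds, positions 2–7, and test abundant species as siRNAs. Where seed-toxicity scores exist, compare enriched with depleted endogenous RNAs. This wider pool may track the phenotype when the transcript's own seeds do not, though that evidence is correlative.

Do not substitute Drosha or Dicer knockouts as RNAi-free cells. Fragments can load without either enzyme, and seed effects may strengthen, probably because fewer miRNAs compete for Argonautes.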